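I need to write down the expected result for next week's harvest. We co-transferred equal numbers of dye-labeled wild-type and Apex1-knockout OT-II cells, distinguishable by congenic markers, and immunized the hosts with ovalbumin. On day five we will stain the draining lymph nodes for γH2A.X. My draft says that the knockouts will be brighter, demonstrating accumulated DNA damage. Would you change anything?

Yes, predict wild type above knockout. Healthy T cells responding to antigen stain intensely, reflecting active replication and repair signaling. Apex1 knockouts proliferate weakly and lack the main enzyme that turns abasic sites into breaks, so their signal can drop as damage grows. Compute knockout intensity over wild-type intensity in each mouse, expecting less than one. To demonstrate damage, sort both populations for an aldehyde-reactive probe assay of abasic sites, and add annexin V staining. Both should be higher in knockouts. Results elsewhere are inconsistent, so let this harvest test the prediction.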